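Two transposon insertions, equally common in a pool of plants, can differ a hundredfold in sequencing reads. Their flanking DNA probably affects amplification and alignment, so a uniform cutoff rejects real insertions. Bias tied to sequence recurs in every run, and deeper sampling preserves it.

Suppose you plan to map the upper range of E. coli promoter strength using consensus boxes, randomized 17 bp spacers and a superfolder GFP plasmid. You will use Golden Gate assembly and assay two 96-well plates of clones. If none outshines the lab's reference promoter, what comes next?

Ask what had to happen before a variant could be counted. Here colony growth does the filtering, and very strong promoters are the likely rejects, making the range look too narrow. Unlike faint insertions, they leave no data to reanalyse.

Near-optimal libraries can lose most members, even with reduced translation. Survivors then show a spurious upper limit and carry excess motifs that weaken transcription. Test for this before picking more.

1. Rebuild the library beside 15 bp spacer and promoterless controls, in replicate, matching DNA amounts and competent cells.
2. Divide library colony yield by control yield, looking for a deficit beyond replicate variation.
3. Sequence several dozen clones each. Compare motif frequencies with the promoterless control and with chance, 1/4^k for k fixed bases.
4. If selection appears, try a single-copy construct or repression until measurement. Both are untested, so accept either only when yield and composition approach the controls.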